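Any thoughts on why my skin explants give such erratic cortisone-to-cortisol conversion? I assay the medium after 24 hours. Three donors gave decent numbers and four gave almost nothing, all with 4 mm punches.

My first suspect is tissue condition. 11β-HSD1 needs NADPH from living cells to make cortisol, so transport delays, drying, cautery or freezing can wipe out conversion. Check whether the four poor samples waited longer or were handled differently. Aim to start within a few hours of surgery, punch away from damaged edges, and run MTT on a spare punch.

Next is real donor variation. Activity tends to rise with age and sun exposure, and body site and steroid treatment can matter too. Punch composition comes third, since equal diameters can contain very different amounts of dermis and fat. Trim off the fat, standardize thickness and normalize to wet weight.

Next time, run three or four punches per donor, each in 1 mL of serum-free medium with 100 nM cortisone, and sample at 6 and 24 hours. Check that your supplements contain no hydrocortisone. Include a tissue-free blank, a cortisol recovery spike and a selective 11β-HSD1 inhibitor, and hold a few punches overnight before starting to test the effect of delay.

Scatter within a donor points to sampling, low conversion with poor viability points to handling, and consistently low conversion in healthy tissue suggests biology, which HSD11B1 qPCR can support. If values sit near your detection limit, halve the volume or use tritiated cortisone or LC-MS/MS, especially if you currently use an immunoassay that cross-reacts with cortisone.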